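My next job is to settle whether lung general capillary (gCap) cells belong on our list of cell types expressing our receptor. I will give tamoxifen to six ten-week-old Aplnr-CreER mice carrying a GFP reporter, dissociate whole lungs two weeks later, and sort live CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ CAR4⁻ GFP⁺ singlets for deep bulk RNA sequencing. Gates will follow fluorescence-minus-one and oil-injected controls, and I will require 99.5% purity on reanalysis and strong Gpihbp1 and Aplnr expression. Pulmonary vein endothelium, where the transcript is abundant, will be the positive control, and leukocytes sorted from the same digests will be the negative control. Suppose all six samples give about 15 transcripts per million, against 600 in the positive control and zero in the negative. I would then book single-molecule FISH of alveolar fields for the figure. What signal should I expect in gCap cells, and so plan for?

Fifteen transcripts per million is an average over the sorted cells, whereas FISH will show me individuals. I could get that average from a little RNA in every gCap cell, or from none at all if 2.5% of the RNA came from cells expressing at the vein's level.

Free RNA in the digest or misassigned reads should also reach the leukocytes, so their zero makes both unlikely. Tamoxifen can alter transcription through oestrogen receptors, but two weeks allows most of that effect to fade. Sorting errors fall short too. Even if the entire 0.5% impurity were vein endothelium, it would supply only about 3 transcripts per million, assuming similar RNA content per cell.

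But could venous cells pass my gates legitimately? They are CD31 positive and CAR4 negative, so only GFP excludes them. Aplnr distinguishes gCap cells from aerocytes, but capillaries merge gradually into venules, and venous endothelium can express it too. Enough CreER to recombine the reporter once would leave such a cell permanently green. It would count as pure on reanalysis, and neither gating control would expose it. Gpihbp1 and Aplnr would remain strong because most cells really are gCap, and all six mice would agree because they share the driver.

Just one such cell in forty would explain my whole result. FISH would then show bright venules beside blank capillaries. I cannot exclude weak expression throughout gCap cells, but at roughly 100,000 messenger RNAs per cell, that would mean only one or two copies each, and fewer in a section.

I expect little or no signal in most gCap cells, with any bright cells concentrated in and beside venules. I am fairly confident that the capillaries will look sparse, and less sure that they are truly negative. I will book FISH as the deciding test, co-staining for Gpihbp1 and the venous marker Slc6a2, and counting spots against background in capillaries well away from veins. Until then, gCap cells stay off the list.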